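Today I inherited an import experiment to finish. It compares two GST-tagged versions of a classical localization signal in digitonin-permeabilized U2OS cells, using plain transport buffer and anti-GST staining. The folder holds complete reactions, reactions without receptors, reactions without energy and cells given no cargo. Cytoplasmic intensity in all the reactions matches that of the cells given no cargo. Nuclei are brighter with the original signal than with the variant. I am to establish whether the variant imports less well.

Running the assay without detergent is the usual approach, and its weakness is that cargo can stay stuck to cytoplasmic remnants after washing. That inflates the cytoplasmic reading and makes import look poor. When it happens, 0.01% Triton X-100 in the transport mix can help, provided the nuclei still pass an integrity test.

Here, though, the cytoplasm reads the same whether or not cargo was added. Neither protein is leaving a detectable deposit, so a blocker has nothing to remove. Adding detergent would only give me another variable to validate. I will stay with plain buffer.

For the repeats, I will give both proteins at 1 µM with the same mix of importin α, importin β1, NTF2, Ran and energy. After 60 minutes at room temperature, I will wash, fix and stain them together. I will measure at least 30 cells per condition at one exposure and confirm that accumulation depends on receptors and energy. If the variant's nuclei remain dimmer across independent repeats, I will read that as weaker import.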